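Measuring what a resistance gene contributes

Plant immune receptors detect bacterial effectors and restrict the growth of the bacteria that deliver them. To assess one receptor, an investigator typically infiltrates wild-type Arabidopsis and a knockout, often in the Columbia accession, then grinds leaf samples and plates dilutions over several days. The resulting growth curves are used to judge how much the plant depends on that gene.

That dependence can change within the ordinary range of growth temperatures. Investigators favor 22°C because heat weakens immunity, but cool air also preserves defenses that substitute for the missing receptor. A Columbia rps4 mutant can thus hold back DC3000(avrRps4) as well as its parent at 22°C, while at 24°C only the parent resists. At 28°C, neither does. SNC1, a temperature-sensitive gene particular to Columbia, explains some of the substitution, although this does not mean it recognizes the effector directly.

The chief task is therefore to find a temperature at which the backup fails and the receptor still works. For RPS4, raise and infect plants at 24°C. For another receptor, try 22°C and 24°C, one after the other if necessary. Support for this window is narrow and reports conflict, so run both temperatures yourself before relying on it.

Next, standardize the environment, monitoring temperature among the leaves. Use four-week-old plants under eight-hour days, 70% humidity and 90–140 µmol photons/m²/s. Infiltrate each genotype separately with effector-carrying and empty-vector bacteria at 5×10⁴ CFU/mL, and count immediately and after two and four days.

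Then compute two quantities:

Protection = mean log10(empty-vector count) − mean log10(effector count)

Nonredundant contribution = wild-type protection − knockout protection

When both genotypes show similar, substantial protection, repeat a little warmer before declaring the gene redundant. When wild type shows none, suspect heat or a technical fault. When a mutant restricts even the empty-vector strain, its basal defense is heightened. Confirm differences in fresh experiments.

Finally, to identify a backup, cross in a mutation in SNC1 or a paralog such as RPS4B, and assay the double mutant beside both singles and wild type at each temperature. Warming will not disable every backup. State the accession and temperature with each conclusion, since it may apply only there.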